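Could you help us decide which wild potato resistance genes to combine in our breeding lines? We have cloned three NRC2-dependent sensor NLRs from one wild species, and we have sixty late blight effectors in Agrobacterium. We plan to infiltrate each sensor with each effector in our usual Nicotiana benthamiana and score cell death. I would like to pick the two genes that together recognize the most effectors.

Run the screen in nrc2/3/4 knockout plants, delivering sensor, effector and a wild potato NRC helper together. A foreign sensor can activate N. benthamiana's own helpers without any effector, so your apparent broadest gene might simply kill every spot. A weaker promoter may not prevent this.

First express each sensor alone in both genotypes. Death only in wild type implicates the resident helpers. In the knockout, try donor NRC2 first, accepting it only if it stays quiet with that sensor and supports a known sensor and effector pair. Rank the genes by effector-dependent death only.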